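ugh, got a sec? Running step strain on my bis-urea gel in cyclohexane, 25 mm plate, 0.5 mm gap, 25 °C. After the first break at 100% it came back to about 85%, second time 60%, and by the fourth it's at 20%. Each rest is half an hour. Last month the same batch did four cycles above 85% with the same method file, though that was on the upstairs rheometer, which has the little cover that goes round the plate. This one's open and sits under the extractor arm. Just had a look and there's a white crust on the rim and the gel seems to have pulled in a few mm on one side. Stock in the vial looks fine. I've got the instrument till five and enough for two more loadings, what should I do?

Your cyclohexane is almost certainly evaporating. The crust is dried gelator, and as the gel pulls in it loses contact at the rim, where most of the torque comes from, so the apparent G′ collapses. The batch is very likely fine. Discard this run, and don't reload until the plate is covered.

1. Borrow the cover from upstairs if it fits, or use that rheometer if it's free. Otherwise, make a close enclosure from foil, with a hole that clears the shaft without touching it.
2. Put cyclohexane in the trap's reservoir, or on soaked filter paper inside the enclosure, clear of the geometry. Give it five to ten minutes to saturate. Don't seal the edge with mineral or silicone oil, as both mix with cyclohexane.
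3. Move the extractor arm back enough that it catches escaping vapour without drawing air across the plate.
4. Clean off all the crust and rezero the gap. Load quickly, trim, cover immediately and recap your stock.
5. Watch G′ at your usual low strain for 10 to 15 minutes. If it settles to a plateau, run your method. Continued drift in either direction suggests a leak, since drying can stiffen the gel before it shrinks.
6. Keep the paper wet, and inspect the rim at the end. A full, glossy edge and recoveries around 85% would confirm the diagnosis.

Allow about two and a half hours for four cycles including setup, and keep the last loading in reserve. If you haven't got that long, run two or three cycles with the full rests, so they remain comparable with last month's. You should know by the second whether it's fixed.

If recovery still slides or the crust returns, stop and save the last loading, tightly capped, for the upstairs instrument. Only suspect the gel itself if it also fails there with an intact edge.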